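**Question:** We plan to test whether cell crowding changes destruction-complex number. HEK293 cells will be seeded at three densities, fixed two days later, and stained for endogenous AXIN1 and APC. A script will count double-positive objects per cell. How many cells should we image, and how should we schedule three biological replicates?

**Best answer:** Sample size depends on what the script is counting, and your line comes with a built-in viral protein. When something like that clusters the markers, it does so in every replicate, so more cells merely tighten the error bars around a biased number.

Adenoviral E1B-55k can gather AXIN1, APC, DVL2 and tankyrase into typically one 1–4 µm perinuclear aggregate. You could count about one object at every density and wrongly decide that crowding does nothing.

This isn't seen equally in all labs, so schedule an E1B-55k co-stain first, and identify aggregates by that signal rather than by location. In each replicate, include two independent E1B-55k siRNAs and a control. Transfect a day before seeding, so that fixation and a confirming immunoblot fall at about 72 hours. Image at least 100 cells per condition, recording aggregates, remaining foci and diffuse signal separately. Leave time to repeat the density series in a line without E1B-55k.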